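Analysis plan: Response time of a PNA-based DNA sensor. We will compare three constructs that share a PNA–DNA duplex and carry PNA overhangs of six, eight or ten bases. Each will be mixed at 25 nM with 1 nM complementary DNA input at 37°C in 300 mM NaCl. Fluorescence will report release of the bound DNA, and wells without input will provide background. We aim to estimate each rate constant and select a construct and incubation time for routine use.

The input must strip DNA from PNA, so the all-DNA expectation of saturation near six bases and 10⁶ M⁻¹s⁻¹ is unsuitable. We expect rates to increase across all three constructs, with the longest only approaching 10⁵ M⁻¹s⁻¹. The ten-base construct is therefore our default choice.

Acquisition will be sized from t90 = 2.3/(kR), the time to 90% signal at reporter concentration R. For ten bases, this predicts 15 minutes optimistically and 51 minutes at 3 × 10⁴ M⁻¹s⁻¹. We will sample every 30 seconds for two hours, extending overnight for shorter overhangs, which may need many hours.

Each endpoint will be established separately by annealing sensor with the same amount of input. Scaling to the last reading would make unfinished reactions appear too fast. Background-corrected traces will be fitted to F(t) = F₀ + A[1 − exp(−k_obs·t)], giving k = k_obs/R. A repeat at 50 nM should double k_obs.

Because our expectations derive from one sequence family with a separate downstream reporter, the fitted rate will determine the final incubation time.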